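Frequency tagging is meant to measure how strongly the brain follows a repeating stimulus, usually by summing EEG peaks at its frequency and multiples. I've been reading that with very slow stimuli, asking people for continuous ratings enlarges the multiples. The supposed sensory total then includes the work of answering.

My other reading concerned testing biodegradability by the loss of dissolved carbon from sludge mixtures. Carbon can vanish without being metabolised, probably by adhering to surfaces, so oxygen uptake is needed to support the claim. In each case the number is real, but one process gets credit for several.

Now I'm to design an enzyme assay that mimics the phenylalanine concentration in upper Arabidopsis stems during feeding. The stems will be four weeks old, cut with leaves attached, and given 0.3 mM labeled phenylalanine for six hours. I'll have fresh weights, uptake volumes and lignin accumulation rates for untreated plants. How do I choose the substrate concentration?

Those records invite a subtraction, with the balance all called free substrate. But vanished feed, like vanished carbon, has several possible destinations. And much as rating adds brain activity, feeding appears to add consumption that untreated plants won't reveal. I could overestimate free label a hundredfold and wrongly decide that the enzyme is saturated in the stem.

Neither analogy tells me where the label goes. For that I need a fact about these stems: above the lowest 2 cm, free label is down 20–30-fold, while native phenylalanine stays level. The lignifying base is probably responsible. Higher up I should expect only a few nmol/g of label beside tens of unlabeled.

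I'll rinse fed stems and measure both forms in successive 2 cm pieces, with standards from about 0.2 to 100 nmol/g. Then I'll divide their sum in the upper pieces by tissue water content, and test a range around that tissue average.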